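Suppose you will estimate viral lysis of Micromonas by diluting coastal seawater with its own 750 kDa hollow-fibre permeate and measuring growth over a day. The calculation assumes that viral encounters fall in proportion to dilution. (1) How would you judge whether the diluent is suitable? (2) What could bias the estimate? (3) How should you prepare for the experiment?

1. Most people would compare virus size with the cutoff, but suitability requires an infectivity test.

2. Infectious diluent could make you underestimate lysis. With oyster homogenate, 750 kDa passes about 5% of OsHV-1 genomes, an acceptable loss when concentrating, yet enough to kill injected susceptible oysters. Algal viruses might pass too.

3. Start with 750 then 500 kDa, which renders the oyster material nonlethal. Filter undiluted seawater, compare volume-matched fractions by qPCR, and challenge susceptible Micromonas with permeate, feed and sterile medium. Accept the diluent if only the feed infects.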